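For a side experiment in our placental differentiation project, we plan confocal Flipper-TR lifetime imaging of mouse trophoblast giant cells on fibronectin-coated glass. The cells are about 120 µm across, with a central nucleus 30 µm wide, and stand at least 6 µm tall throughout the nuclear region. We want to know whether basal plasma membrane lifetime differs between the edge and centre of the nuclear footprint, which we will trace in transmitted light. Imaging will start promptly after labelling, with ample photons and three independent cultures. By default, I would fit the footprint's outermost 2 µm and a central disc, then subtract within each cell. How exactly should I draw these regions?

The regions must sample basal membrane without picking up different amounts of other signal. Flipper-TR also labels the apical membrane, which would matter where a cell thins to the depth of the optical section. Here, however, the outer region lies at the edge of the nucleus, about 45 µm inside the cell margin, and both regions are at least 6 µm tall. A confocal section roughly 1 µm thick separates the two surfaces well.

The probe can also enter endosomes, which gather around the nucleus and have different lifetimes, but prompt imaging leaves little time for that pool to build. Probe insertion and illumination can perturb membranes, yet both regions share the same labelling and scan. Slower access beneath the cell could leave the centre dimmer, but lifetime is largely independent of concentration at normal loading, and photons are ample.

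The glass can alter emission nearby, and fibronectin organises adhesions and their surrounding lipids. The optical effect is essentially common to both regions and subtracts out, while any adhesion-related difference is a real part of the basal lifetime being measured. The nucleus is unlikely to distort the measurement, because light reaches the basal membrane through the coverslip without crossing it. Tracing errors of around half a micrometre would only shift the band slightly along the same continuous membrane.

For a nucleus of radius 15 µm, the outer band runs from 13 to 15 µm and covers about 176 µm². A central disc of radius 7.5 µm has almost the same area and leaves a 5.5 µm gap, far wider than the lateral blur.

There is little risk of these regions creating a spurious difference, so the default stands. Draw the outermost 2 µm of the footprint and a central disc about 15 µm across in the same basal plane, fit them identically, subtract within each cell, and summarise by culture.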